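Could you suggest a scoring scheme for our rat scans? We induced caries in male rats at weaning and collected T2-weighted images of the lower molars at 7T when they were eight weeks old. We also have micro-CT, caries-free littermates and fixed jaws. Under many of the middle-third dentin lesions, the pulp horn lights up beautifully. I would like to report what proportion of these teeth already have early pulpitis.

Look at your littermates first. Nearly all their horns should light up too, so counting bright horns would diagnose healthy teeth. Score brightness confined to the horn as indistinguishable from normal, and get your early pulpitis proportion by staining those jaws for CD43 and CD68.

For more advanced disease, follow the signal through adjacent slices. Inflammation widens the bright area through the coronal pulp without detectably raising its peak. Score a focal dark zone at an exposure as probably severe. These patterns rest on limited evidence, so verify them against your sections.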